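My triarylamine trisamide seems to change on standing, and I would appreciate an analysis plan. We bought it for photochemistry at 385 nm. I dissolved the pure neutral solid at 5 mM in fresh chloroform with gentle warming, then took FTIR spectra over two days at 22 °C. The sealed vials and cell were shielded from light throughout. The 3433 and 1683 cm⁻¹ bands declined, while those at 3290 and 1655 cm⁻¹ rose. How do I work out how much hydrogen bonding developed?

Convert the loss of free N–H area directly into a bonded fraction, in the usual way. That conversion gives only an upper bound after photo-oxidation, when radical cations and their mixed-valence aggregates also drain the band. Your neutral compound was shielded from light, so that concern does not apply.

1. Subtract a chloroform background recorded in the same cell at the same temperature. Check that the free N–H peak lies within the instrument's linear range.

2. Calibrate with solutions dilute enough to be fully dissociated, protecting them from light as before. The band area divided by concentration and path length should become constant on dilution. That constant is ε, expressed per mole of molecules.

3. Integrate the 3433 cm⁻¹ band in every spectrum to obtain A. Keep the baseline and integration limits consistent.

4. Calculate α = 1 − A/(cℓε), where c is 5 mM and ℓ is your path length, in units matching ε. Do not multiply by three for the three amides, because the calibration already includes them.

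5. Plot α against time since dissolution. Check that its rise accompanies the growth at 3290 and 1655 cm⁻¹, which marks ordinary bonded stacks, and the decline of free carbonyl at 1683 cm⁻¹.

6. Repeat with a fresh solution given the same warming and cooling, to judge reproducibility. Solutions of roughly 1–6 mM can be metastable and assemble without light, so slow change is plausible and thermal history matters.

7. Report the initial and final values as estimates with their uncertainties, and report the difference as the increase in hydrogen bonding. Include the concentration, temperature and elapsed time.

You need no radical count or "at most" qualification for this series. Scattering would be useful if you also wanted the size or shape of the aggregates, but your infrared data answer the question you asked.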